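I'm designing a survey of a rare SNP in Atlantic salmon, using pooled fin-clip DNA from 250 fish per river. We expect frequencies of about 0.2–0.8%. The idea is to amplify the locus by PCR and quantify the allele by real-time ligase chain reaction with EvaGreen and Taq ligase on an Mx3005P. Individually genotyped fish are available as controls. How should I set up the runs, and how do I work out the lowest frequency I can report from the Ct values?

Your first priority is a short fluorescence read hold. It is tempting to allow plenty of reading time and trust a good standard curve. In the sheep PRNP V136 assay, however, going from 30 to 40 seconds advances wild-type background by about two cycles and costs about threefold in both detection and quantification limits, while leaving efficiency untouched. That hasn't been established for salmon, but the precaution is nearly free.

1. Set the hold as short as the cycler can reliably manage, beginning at 30 seconds.

2. Borrow the other sheep settings as starting points for your probes. Shorten one probe on each strand to a predicted Tm of 65–67°C, which gives three- to fourfold better limits there than 69–70°C. Ligate for 6 seconds at 54°C, since 12–24 seconds loses two- to threefold. Read at 75°C, which gives that assay less scatter than 74°C.

3. Stay with plain Taq ligase. Neither Pfu ligase nor gap filling improves PRNP detection under the same cycling conditions.

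4. To limit scatter, treat 10 µl of plateau PCR product with 2 units of exonuclease I and 15 units of Antarctic Phosphatase for 90 minutes at 37°C, then 45 minutes at 68°C. Dilute it 400-fold as template.

5. Assemble the ligation reactions cold to delay no-template signal.

6. Run frequency standards bracketing your expected range, along with about 25 wild-type samples. Fit the standards as Ct = a + b × log10(frequency).

7. Take the wild-type mean Ct, m, and standard deviation, s, and calculate 10^((m − k × s − a)/b). Use k = 3 for the detection limit and k = 10 for the quantification limit. Remeasure both whenever you alter any timing.

8. Confirm accuracy on known mixtures of salmon genomic DNA.

9. Report a frequency for rivers above the quantification limit. Call those between the limits detected but not quantifiable, and list the rest as below detection.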